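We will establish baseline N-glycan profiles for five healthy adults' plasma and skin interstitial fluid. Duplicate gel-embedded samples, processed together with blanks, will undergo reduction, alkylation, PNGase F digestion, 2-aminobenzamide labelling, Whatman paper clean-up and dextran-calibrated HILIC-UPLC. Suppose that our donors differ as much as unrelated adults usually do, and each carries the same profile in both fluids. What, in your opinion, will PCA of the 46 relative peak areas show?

The PCA should show samples grouping by donor, with no systematic separation of plasma from interstitial fluid. Expect five clusters, each containing one person's two plasma and two interstitial fluid replicates.

Unrelated adults differ appreciably in galactosylation, sialylation, fucosylation and branching, and these differences normally exceed the technical variation of this method, which is roughly a few percent for major peaks. Because each donor has the same profile in both fluids, only that technical variation separates their four points. Interstitial fluid contains less protein, but using relative areas removes the difference in total signal. Processing everything together limits batch effects, and the blanks will identify any background peaks.

Five donor profiles can span at most four dimensions, so the first four components should contain essentially all the biological variation, with later ones reflecting noise. Two similar donors may overlap on the first two components and separate on the third. The loadings will show which glycan peaks distinguish the individuals.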